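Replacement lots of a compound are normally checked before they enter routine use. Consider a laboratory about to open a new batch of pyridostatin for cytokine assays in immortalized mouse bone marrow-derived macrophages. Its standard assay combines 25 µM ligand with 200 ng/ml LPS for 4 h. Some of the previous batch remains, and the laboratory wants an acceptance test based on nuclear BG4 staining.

An acceptance test must use conditions in which good material gives a signal. The standard cytokine conditions may fail this requirement. In one such macrophage line at least, active pyridostatin produces essentially no BG4 increase when delivered with LPS, although it still suppresses many cytokines. Copying those conditions could condemn a sound batch.

Test the lots in unstimulated cells instead. Apply the new batch, the old batch or matched vehicle for 4 h, using 25 µM ligand, and compare nuclear intensity in three independent experiments. Run the same three treatments with LPS to document staining, secretion and viability under working conditions.

If neither lot raises BG4 without LPS, examine the staining, dosing and stocks. If only the old lot does, suspect the new one. A flat result confined to LPS wells belongs in the record but is no ground for rejection. Passing certifies ligand activity without identifying why cytokines fall.

Accept the batch when it raises BG4 in unstimulated cells comparably to the old lot and is tolerated with LPS.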